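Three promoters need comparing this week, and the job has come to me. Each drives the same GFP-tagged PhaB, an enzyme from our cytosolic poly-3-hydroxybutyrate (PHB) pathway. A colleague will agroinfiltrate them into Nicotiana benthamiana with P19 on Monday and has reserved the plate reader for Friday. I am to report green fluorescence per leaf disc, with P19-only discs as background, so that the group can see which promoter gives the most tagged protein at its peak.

Fluorescence comes from the tagged protein present when I read the disc, and it usually peaks three to five days after infiltration. Timing would be a problem if I were measuring cytosolic PHB, which builds up slowly and may be undetectable then. That would call for re-infiltration on day 5 and harvest on day 13. But my readout is the protein itself, and waiting would only let the signal fade. Friday is day 4, so I will keep the booking, subtract the background and compare the promoters after one infiltration.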